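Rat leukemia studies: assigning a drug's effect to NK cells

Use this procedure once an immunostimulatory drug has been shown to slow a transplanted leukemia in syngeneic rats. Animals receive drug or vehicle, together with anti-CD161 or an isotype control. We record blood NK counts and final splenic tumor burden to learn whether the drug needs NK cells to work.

1. Stain the leukemia for CD161 before ordering rats. Tumors of any lineage may carry a depletion target, and an antibody that attacks them can conceal lost protection. NK counts and isotype groups cannot exclude this.
2. Use the depleting clone, viability dye, Fc block, an isotype and splenocytes as a positive control. Test both injection stock and tumor from untreated rats, excluding host lymphocytes, because expression can change in vivo.
3. Compare antibody with isotype in vehicle-treated rats. Slower growth reveals an effect independent of the drug.
4. If the leukemia stains, change the design so that no susceptible tumor meets the antibody. One option is a target knockout line. Confirm that it grows normally, responds to the drug and is no longer directly affected by the antibody.
5. If it is negative, deplete as usual. Calculate protection as mean log burden with vehicle minus that with drug, then subtract protection under depletion from protection under isotype.
6. Record unchanged or improved protection as "NK role undetermined" until direct action is excluded, because subtraction cannot reliably correct for tumor killing.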